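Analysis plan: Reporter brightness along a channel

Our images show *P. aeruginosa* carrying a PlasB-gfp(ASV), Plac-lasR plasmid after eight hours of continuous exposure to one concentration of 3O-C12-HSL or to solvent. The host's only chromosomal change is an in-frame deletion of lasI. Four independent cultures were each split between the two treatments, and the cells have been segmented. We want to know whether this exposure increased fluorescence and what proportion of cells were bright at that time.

We will use the standard comparison with solvent controls. Dark cells can be misleading when Plac-lasR is the only receptor source, because that cassette may yield no detectable LasR activity in *P. aeruginosa*. Our host lacks only lasI and retains its own receptor gene, so no complementation work is needed.

We will subtract local background from each cell and set the ON threshold at the 99th percentile of its matched solvent control. For each culture, we will calculate mean intensity and fraction ON. We will then report the average paired differences with 95% confidence intervals, treating cultures as the replicates. Experience with these reporters is mixed across labs, so we will check that induction appears in each culture.

Our conclusion concerns this dose at eight hours. A claim about switching off would need a decay measurement, since the tagged GFP can take roughly six hours to halve. A claim about maximal response would need a log-spaced series from about 1 nM to at least 10 µM. The present question requires neither.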